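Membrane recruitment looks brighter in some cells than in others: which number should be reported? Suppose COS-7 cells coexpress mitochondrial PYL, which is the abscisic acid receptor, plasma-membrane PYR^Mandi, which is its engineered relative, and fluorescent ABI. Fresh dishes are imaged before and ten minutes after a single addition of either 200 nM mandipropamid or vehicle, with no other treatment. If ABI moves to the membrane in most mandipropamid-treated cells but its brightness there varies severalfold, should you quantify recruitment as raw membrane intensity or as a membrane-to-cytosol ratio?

Uneven brightness of this kind commonly arises because transfected cells make different amounts of each protein. Mandipropamid causes PYR^Mandi to bind ABI, and a cell with more fluorescent ABI can show a brighter rim even when a similar fraction has moved.

With this receptor pair, interpretation becomes harder when micromolar cell-permeable abscisic acid is added, because it weakly recruits ABI to PYR^Mandi as well as activating PYL. These dishes receive only mandipropamid or vehicle. Without added abscisic acid that leak cannot arise, and mandipropamid does not detectably activate PYL. The ordinary analysis therefore applies.

1. Acquire all images with the same settings and at a comparable focal plane. Exclude saturated cells, since their true intensity is unknown.
2. Measure a cell-free area and subtract its mean intensity from each image. Leftover background would pull ratios toward one.
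3. Draw a narrow band along the plasma membrane and a cytosolic region that avoids the nucleus. Use the same rules for every cell.
4. Divide the mean membrane intensity by the mean cytosolic intensity, both before and after the addition. This removes much of the variation due to overall brightness.
5. Subtract each cell's starting ratio from its ten-minute ratio. Do the same for vehicle dishes, which capture changes caused by handling or focus drift.
6. Average the changes within each independent transfection, and compare the mandipropamid and vehicle averages. Show the individual cells too, because differences in the amount of receptor relative to ABI will leave some spread.

Raw intensity mixes the extent of recruitment with the amount of fluorescent protein, so it answers your question less directly. Keep the treatment as planned, report the change in membrane-to-cytosol ratio, and read an increase over vehicle as mandipropamid-induced recruitment to PYR^Mandi.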